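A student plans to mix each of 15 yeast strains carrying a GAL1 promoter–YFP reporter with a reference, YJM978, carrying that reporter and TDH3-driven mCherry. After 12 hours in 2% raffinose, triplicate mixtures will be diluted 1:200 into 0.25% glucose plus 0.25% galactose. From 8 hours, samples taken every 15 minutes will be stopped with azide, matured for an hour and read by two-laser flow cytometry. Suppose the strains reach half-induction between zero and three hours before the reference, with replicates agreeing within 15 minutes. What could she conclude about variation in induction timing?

Only the reference makes mCherry, and it does so from a strong promoter, so one might ask whether that burden delays its induction. A single fluorescent protein typically costs yeast a few percent of its growth rate at most, which amounts to roughly minutes over this experiment. More decisively, the same reference is in every mixture. Any delay would shift all 15 comparisons in the same direction and could not create a three-hour spread among them. Separate laser excitation also keeps mCherry from contributing appreciably to the YFP reading.

She can conclude that the strains really differ in when they induce GAL1 in this glucose and galactose mixture. The range is about twelve times both the sampling interval and the disagreement between replicates, and each strain shares its medium, including the falling glucose concentration, with its reference. YJM978 sits at the late end, with some strains matching it and others reaching half-induction up to three hours earlier. Strains within about 15 minutes of one another should be treated as tied, while the larger gaps reflect reproducible strain variation.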